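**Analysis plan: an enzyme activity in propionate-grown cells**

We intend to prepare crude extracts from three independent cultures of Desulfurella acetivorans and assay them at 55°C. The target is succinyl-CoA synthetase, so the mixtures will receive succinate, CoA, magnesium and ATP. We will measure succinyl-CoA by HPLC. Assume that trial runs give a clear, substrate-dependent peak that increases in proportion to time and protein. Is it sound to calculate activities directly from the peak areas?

**Assessment.** The plan is sound. The measurement that can be troublesome in these hot extracts is propionyl-CoA carboxylase, for which little thioester may appear even though labeled free methylmalonate is detectable. Our target is succinyl-CoA synthetase, and direct assays work for that enzyme in the same extracts. With a clear peak that scales with time and protein, we can proceed in the ordinary way.

**Sampling.** We will prewarm each mixture, start the reaction with extract, and take a zero-time sample followed by several closely spaced samples. Incubations will be short, and quenched samples will be kept cold and injected promptly, as is usual for CoA esters. Each extract will be run at two protein concentrations.

**Controls.** Separate mixtures will omit succinate, ATP or extract. These will show whether the peak depends on the intended reaction and reveal anything in the lysate that elutes at the same position.

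**Calibration.** Fresh succinyl-CoA standards, prepared in quenched assay buffer, will establish retention time and detector response. We will convert areas to nanomoles per reaction, allowing for the dilution introduced by quenching. Samples above the calibrated range will be diluted and injected again.

**Calculation.** We will fit a straight line to product against time and subtract the slope of the control without succinate. Dividing the net slope by the milligrams of protein in the reaction will give specific activity. If a time course bends, we will repeat it with less extract or earlier sampling.

**Reporting.** Repeat assays will be averaged within each culture, since the culture is the independent unit. We will present all three values with their mean and standard deviation, and state the temperature, pH and direction of the reaction.

We will keep direct HPLC as the readout and calculate the activities from the calibrated peak areas as proposed.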